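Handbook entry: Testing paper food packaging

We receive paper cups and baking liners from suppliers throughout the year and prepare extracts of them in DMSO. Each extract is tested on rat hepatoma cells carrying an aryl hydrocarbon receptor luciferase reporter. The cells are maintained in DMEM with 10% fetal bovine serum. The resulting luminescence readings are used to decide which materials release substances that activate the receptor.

1. Rinse off the medium. Even light-protected DMEM can induce such reporters hundreds of times over, and bovine serum dampens this unpredictably.
2. Dose for four hours in warm calcium- and magnesium-free phosphate-buffered saline, which keeps background low. Check attachment, because cells loosen.
3. Divide by DMSO-matched saline controls to obtain fold induction.
4. Repeat key comparisons in pure adult human serum and report both fluids, because materials can swap ranks.
5. Compare vehicle in medium, saline and serum across several days, since our line's background needs its own measurement.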